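Dear student,

Anyone studying brain organoids would assume that cells converting the hormone T4 into T3 will release some into their medium. Yet young organoids can contain the enzyme and release none detectably, possibly because they retain or destroy the product. Assaying disrupted tissue reveals the activity. Whenever detection requires an additional event, a working process can appear dead.

That brings me to your project.

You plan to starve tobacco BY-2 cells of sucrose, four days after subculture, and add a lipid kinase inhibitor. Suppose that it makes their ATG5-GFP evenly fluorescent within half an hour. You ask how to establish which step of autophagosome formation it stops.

Just as T3 must survive and escape to be detected, membrane-bound ATG5 must concentrate. An even glow could therefore make you announce failed recruitment when the fault lies later. Arabidopsis roots can lose puncta while gaining membrane-bound ATG5, probably on tiny stalled structures. In tobacco, that remains a suspicion.

You too should break the cells open, but since your question concerns location, you must then separate their contents. Match the imaging treatment, include fed and vehicle controls, and lyse without detergent. Spin cleared lysate at 137,000 × g for 20 minutes, and blot lysate, supernatant and pellet for ATG5, ATG18 and fraction markers. Measure ATG8 lipidation separately on a 6 M urea gel. If early proteins remain while lipidation drops, provisionally place the block after membrane association and at or before lipidation.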